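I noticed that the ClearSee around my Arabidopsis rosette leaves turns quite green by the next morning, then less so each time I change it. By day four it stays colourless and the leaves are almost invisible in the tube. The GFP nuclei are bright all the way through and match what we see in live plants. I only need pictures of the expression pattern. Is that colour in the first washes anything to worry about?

No, that is exactly what should happen. The green is chlorophyll being drawn out of the leaves by the detergent in ClearSee, and it fades with each change because there is less left to extract. It isn't your GFP washing out, which would be far too dilute to colour the solution visibly.

Colourless solution and nearly invisible leaves mean that clearing is finished. With bright nuclei throughout and a pattern that matches the live plants, you can take your pictures now and use the same protocol next time.

Mount the leaves in fresh ClearSee, since water reverses some of the transparency. They will be soft, so lift them with a small paintbrush and support the coverslip with a spacer or a ring of vacuum grease, which also stops the solution drying and crystallising at the edges. Spare leaves will keep for weeks in ClearSee at room temperature in the dark. If they are hard to find in the tube, look from the side against a dark background.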